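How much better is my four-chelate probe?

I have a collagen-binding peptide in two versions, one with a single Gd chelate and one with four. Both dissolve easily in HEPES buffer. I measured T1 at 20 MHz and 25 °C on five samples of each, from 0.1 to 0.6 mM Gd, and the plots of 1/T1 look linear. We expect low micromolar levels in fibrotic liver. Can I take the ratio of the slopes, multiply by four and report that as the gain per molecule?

Extend both series to about two decades of concentration and work out r1 for each tube before you take any ratio.

A slope assumes that relaxivity is the same in every tube. However, even a freely soluble peptide with one chelate can apparently self-associate, slowing its tumbling enough to double r1 between roughly 20 µM and 2 mM. A short series still looks straight, while its top points pull the slope above the dilute value. If only your monomer does this, you could understate the tetramer's advantage by as much as about half.

1. Assay both stocks for Gd. Prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows.
2. Measure T1 and compute r1(c) = [1/T1(c) − 1/T1(buffer)]/c, using seconds and mM Gd.
3. Run replicates of the buffer and the weakest solutions. At the bottom of the range, 1% errors in the rates become about 5% in r1, and a wrong blank adds a false trend proportional to 1/c.
4. Graph r1 against log c with error bars. A flat graph justifies your linear fit.
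5. If r1 rises, publish the curve and give a concentration with every value. The dilute plateau represents the unassociated probe. If there is no plateau, the lowest reliable value is a probable upper bound.
6. Multiply each dilute value by its number of Gd ions, then take the ratio. These values are the closest to your liver concentrations.

Be suspicious if the monomer equals or beats the tetramer per Gd. If you can vary the field, a hump near 40 MHz in a concentrated sample would support slowly tumbling assemblies.

This behavior is inferred from relaxation data on few compounds, so test both of yours. Buffer values also won't establish relaxivity on collagen or contrast in liver.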